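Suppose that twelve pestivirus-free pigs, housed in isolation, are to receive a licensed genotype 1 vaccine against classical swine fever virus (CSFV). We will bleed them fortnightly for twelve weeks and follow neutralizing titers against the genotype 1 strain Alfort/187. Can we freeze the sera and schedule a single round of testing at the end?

One form of a target is being used to measure a whole response, which invites low readings if other forms are involved. A mass spectrometer watching only an unmodified peptide, for example, counts oxidized copies as lost. Similarly, Alfort/187 underreads sheep infected with a CSFV-related ovine pestivirus, which can be mistyped as border disease cases unless genotype 2 strains are included.

That failure requires a mismatch between the virus that raised the antibodies and the one that measures them. These pigs will meet only a known genotype 1 vaccine, for which Alfort/187 is a standard test strain.

One round will therefore do. Freeze the sera, and titrate each pig's series together to endpoint, with the routine positive and negative controls.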